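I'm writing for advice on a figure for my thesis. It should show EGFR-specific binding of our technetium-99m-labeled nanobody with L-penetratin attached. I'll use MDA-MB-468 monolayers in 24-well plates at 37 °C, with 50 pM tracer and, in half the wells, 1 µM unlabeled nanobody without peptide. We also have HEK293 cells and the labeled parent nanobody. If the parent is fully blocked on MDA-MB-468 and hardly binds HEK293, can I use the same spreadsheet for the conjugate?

Keep the spreadsheet for the parent, but expand the experiment for the conjugate. Under conditions like yours, an anti-EGFR nanobody with L-penetratin binds substantially to nominally negative HEK293 cells, and unlabeled parent displaces part of that binding. A well-behaved parent tracer gives no hint of this. Your spreadsheet would score any displaced off-target counts as specific while missing any receptor binding that escapes competition, so its answer could be too high or too low.

Here is how I would proceed.

1. Get an EGFR knockout of MDA-MB-468, or failing that another line verified to have no EGFR. This choice matters most. A drop on your HEK293 stock might reflect nonspecific nanobody contacts being competed away, or it might reflect a trace of receptor to which penetratin stabilizes binding. Those cells cannot separate the two, and in the second case their drop would be real signal.
2. Set up four groups of replicate wells: parental cells with conjugate, parental cells with conjugate and blocker, and the same pair for the knockout. Keep your 50 pM and 1 µM throughout, and match cell numbers, temperature, timing and washes.
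3. Compute P, the unblocked minus blocked binding on parental cells, and K, the same difference on the knockout.
4. Compare K with the variation among replicates. If it lies within that variation, you have no detectable drop to correct for. If it is larger, some of the blockable binding does not depend on EGFR.
5. For a real K, start by trying P − K. Describe it as an estimate, because the correction has not been validated and supposes that the two lines carry equal displaceable background.
6. Repeat these controls if you add another peptide or the D-form.

Build the figure from all four groups, label P "blockable binding," and put any P − K estimate directly next to it.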